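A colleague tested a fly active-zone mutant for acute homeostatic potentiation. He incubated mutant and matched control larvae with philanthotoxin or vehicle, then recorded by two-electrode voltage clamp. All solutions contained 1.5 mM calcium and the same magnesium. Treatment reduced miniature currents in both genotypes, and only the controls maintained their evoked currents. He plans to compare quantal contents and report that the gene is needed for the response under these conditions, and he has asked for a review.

The plan is sound. An apparent loss of potentiation needs a second look when it comes from recordings at roughly 0.3–0.5 mM calcium, where some genotypes cannot express a response they have induced normally. These preparations were incubated and recorded at 1.5 mM, the assumed physiological level, so that explanation does not apply. Clamping also removes nonlinear summation as a concern. His claim needs no additional calcium series or bath exchange.

He should proceed with the ordinary analysis. Each muscle's quantal content is its mean evoked current divided by its mean miniature current. He should express treated values relative to vehicle values of the same genotype and test whether the treatment effect differs between genotypes. Showing the raw vehicle values will let readers judge baseline release as well.

If that analysis confirms an increase in controls and none in mutants, he can write that the gene is required for acute potentiation at 1.5 mM calcium. His proposed conclusion rightly leaves open which stage of the process fails.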